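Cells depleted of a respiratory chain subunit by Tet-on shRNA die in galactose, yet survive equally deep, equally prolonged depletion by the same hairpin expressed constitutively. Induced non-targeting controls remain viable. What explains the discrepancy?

The likeliest explanation is that doxycycline adds a second hit. It inhibits mitochondrial translation at common induction doses, around 1 µg/ml. Non-targeting cells have enough respiratory reserve to tolerate that, and constitutive cells tolerate the knockdown alone, but the combination can be lethal in galactose, where cells depend on oxidative phosphorylation.

This may not hold for every line or target, so test it by giving the constitutive line and its control the same dox dose for the same time, in glucose and galactose, with untreated wells alongside.

- If only the dox-treated knockdown dies in galactose, you have your answer. Titrate dox in the inducible line from about 5 to 200 ng/ml and use the lowest effective dose. Check oxygen consumption or the MT-CO1 to SDHA ratio at that dose in both controls and the constitutive knockdown, since healthy cells alone can't show that it is harmless.
- If it survives, the constitutive line may have been selected for tolerant cells during establishment, or the lines may differ clonally. Compare fresh pools from the same parent, and confirm that a hairpin-resistant cDNA at near-normal levels rescues the inducible line while dox continues. Washout alone can't show this, because it removes the drug as the subunit returns.

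If no dose separates induction from toxicity, switch to an IPTG-inducible hairpin or siRNA. Use the same dialysed serum, pyruvate, uridine and seeding density throughout, since residual glucose and supplements can decide survival in galactose.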